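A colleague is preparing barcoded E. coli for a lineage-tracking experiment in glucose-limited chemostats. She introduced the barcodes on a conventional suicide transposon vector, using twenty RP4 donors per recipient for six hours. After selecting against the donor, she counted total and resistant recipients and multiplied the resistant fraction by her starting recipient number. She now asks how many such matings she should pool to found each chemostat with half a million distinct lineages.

Twenty donors per recipient, with a vector that confers no entry exclusion, is a setting in which repeated mating can kill recipients. Her multiplication assumes that they all survived, so it could greatly overstate the lineages available.

She should first recalculate yield as resistant colonies times the dilution factor, divided by the fraction of the undiluted suspension that her plating volume represents. To improve that yield, she should express RP4 trbK from the transferred DNA, which shields recipients against further mating.

Position matters for lineage tracking. Within the transposon, trbK is known to work but persists and might alter fitness. On the backbone, it should act briefly, though protection there is unproven. I would run both designs beside her original at 1:1, 10:1 and 20:1, three times each, with identical recipient input and timing. Dividing viable recipients by a no-donor count will reveal any killing. Editing gains above 10:1 are untested, so persistent losses call for fewer donors or shorter contact.

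She can then count unique barcodes from the best condition. Dividing 500,000 by that count per mating gives the minimum number to pool, with more needed where barcodes overlap.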